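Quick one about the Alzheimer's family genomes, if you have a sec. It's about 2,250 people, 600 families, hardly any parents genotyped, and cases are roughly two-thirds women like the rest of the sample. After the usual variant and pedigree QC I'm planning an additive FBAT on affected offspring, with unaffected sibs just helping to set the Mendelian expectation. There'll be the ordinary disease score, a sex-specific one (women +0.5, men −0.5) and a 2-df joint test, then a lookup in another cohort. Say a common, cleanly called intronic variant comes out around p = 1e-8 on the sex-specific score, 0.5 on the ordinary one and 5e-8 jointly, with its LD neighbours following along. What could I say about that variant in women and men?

Following the allele from read to score, the first place sex could sneak in is mapping, since X or Y reads landing on an autosome can make genotypes differ by sex. An artefact this strong should disturb depth, allele balance or Hardy–Weinberg proportions, so clean calls and neighbours following normal LD make it unlikely. At meiosis, autosomal alleles pass equally to sons and daughters, and conditioning on sibling genotypes preserves that null. Missing parents mainly cost you power.

Next, carriers must survive to be recruited. An allele with opposite effects on survival in women and men could mimic your result, but it would need an implausibly large effect for a common variant. It would also produce the same sex difference in unaffected sibs, which is easy to look at.

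Finally, could the weights create an interaction? Call the summed genotype residuals F and M. Your ordinary score is F + M, and the sex-specific one is (F − M)/2. With twice as many women, a shared effect does leak into the second, but its expected z is only about a third of the ordinary z. Getting your 5.7 that way would require an ordinary z near 17, and you have 0.7. A female-only effect would make the two about equal in size, as would a male-only one. Your numbers require F and M to nearly cancel. If information tracks case numbers, they imply roughly z = 3.9 in women and 4.4 the other way in men, which also fits the joint p.

You could therefore report evidence of a sex-dependent association with opposite directions: the allele goes with higher Alzheimer's risk in one sex and lower risk in the other, probably more strongly per allele in men. Signed, sex-stratified FBATs will show which is which. The variant marks a haplotype and needn't be causal. In the lookup, test genotype by sex with those directions specified, because a pooled analysis will probably show nothing.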